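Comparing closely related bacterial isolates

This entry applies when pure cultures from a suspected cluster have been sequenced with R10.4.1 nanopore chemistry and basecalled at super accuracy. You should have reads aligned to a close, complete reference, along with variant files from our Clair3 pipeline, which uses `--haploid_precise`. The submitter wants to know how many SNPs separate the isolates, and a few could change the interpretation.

The `--haploid_precise` setting matters here, because it silently deletes true SNPs misjudged as heterozygous.

1. Keep it enabled, because admitting all heterozygous calls creates more errors than it corrects.
2. Also run PACU and merge both callers' separately filtered sites, because Clair3's list omits SNPs lost from every carrier.
3. Recount each site in every isolate, since an absent call does not establish the reference base. Without a clear majority on both strands, enter N.
4. Check borderline clusters with polished assemblies and validate against Illumina, because this merging remains unbenchmarked.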